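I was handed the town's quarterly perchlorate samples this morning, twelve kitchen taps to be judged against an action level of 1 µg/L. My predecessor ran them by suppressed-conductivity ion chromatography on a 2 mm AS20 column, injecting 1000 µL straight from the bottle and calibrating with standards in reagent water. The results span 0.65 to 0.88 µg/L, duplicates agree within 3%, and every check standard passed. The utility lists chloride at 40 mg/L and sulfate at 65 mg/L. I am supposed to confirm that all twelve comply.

I should withhold my signature until I have measured recovery at 1 µg/L in water like this. With such a large injection, ordinary chloride, sulfate, nitrate and carbonate make a huge peak, and perchlorate sits distorted on its tail. It can read 30–50% low. My duplicates share that loss and my check standards escape it, so neither would warn me. Switching to peak height won't rescue me either.

First I'll measure the major anions and find a similar water without perchlorate. I'll spike it at 1 and 5 µg/L and inject 500, 750 and 1000 µL. Recovery is the spiked water's response divided by that of an equal reagent-water standard at the same volume. I want a volume that gives 85–115% with enough sensitivity. The low spike matters most, because losses grow as concentration falls, and a high spike or standard additions could flatter me. Labs have had mixed experiences with this bias, so I need to see it on my own instrument.

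If no volume works, I have too little perchlorate to dilute. That leaves barium/silver/hydrogen-form cartridges. I'll rinse them with 15 mL of water, load at no more than 2 mL/min and discard the first 6 mL. The barium resin needs calcium, so I'll add calcium chloride if ours is low or unknown. I need a resolution of at least 1.3 from neighbouring peaks, and blanks and low spikes must go through the cartridges too. Cleanup can still lose about 15% at this level and supports reporting to roughly 1.5 µg/L, so I must validate anything lower myself.

For the existing numbers, I'll divide each by recovery at a comparable matrix, volume and level. If recovery were 60%, even 0.65 would become about 1.1 µg/L. Any tap that crosses the line gets reported as a probable exceedance until matrix-matched calibration or mass spectrometry settles it.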